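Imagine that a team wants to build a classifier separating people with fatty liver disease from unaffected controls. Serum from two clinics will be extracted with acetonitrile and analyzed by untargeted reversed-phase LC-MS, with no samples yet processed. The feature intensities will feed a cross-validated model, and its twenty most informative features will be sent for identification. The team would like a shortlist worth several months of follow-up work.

**1. Which bench decision should precede any modeling?**

The team should bring the serum to 1% formic acid before precipitation. Mix 50 µL with 5.6 µL of 10% aqueous formic acid, keep contact time uniform, and then add acetonitrile as usual. This improves reproducibility, mainly in positive mode, and can improve cross-validated classification. Acetonitrile alone supplies slightly more features, but gives the model noisier measurements.

**2. Could they choose the shortlist from plain extracts and switch preparations afterward?**

They should not expect the list to carry over. Pretreatment largely changes which serum features distinguish the groups, so the extraction must be settled before candidates are selected. Adding acid to finished extracts is no substitute, since it only partly tightens replicates and does not raise signal.

**3. May each clinic use its preferred extraction?**

No. Preparation would be confounded with biology, and the classifier could learn how tubes were handled. Both clinics should acidify every sample, blank and pooled control before adding acetonitrile, and the team should train its model on those data.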